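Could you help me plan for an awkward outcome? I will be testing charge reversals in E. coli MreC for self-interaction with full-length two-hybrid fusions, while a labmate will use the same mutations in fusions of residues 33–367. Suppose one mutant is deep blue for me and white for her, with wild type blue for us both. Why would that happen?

Some MreC mutants do exactly that, and the reason is unsettled. Native partners or concentration in the membrane might conceal a defect, though this is untested, or the mutant domain might misfold or degrade in the cytoplasm.

Your format alone would discard such candidates, so use her anchorless constructs to choose them. Blot the white ones, which reveals breakdown but says nothing of folding. Then put each into full-length MreC with L108C as its only cysteine, verify its phenotype, and compare its crosslinking with that of the L108C parent.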